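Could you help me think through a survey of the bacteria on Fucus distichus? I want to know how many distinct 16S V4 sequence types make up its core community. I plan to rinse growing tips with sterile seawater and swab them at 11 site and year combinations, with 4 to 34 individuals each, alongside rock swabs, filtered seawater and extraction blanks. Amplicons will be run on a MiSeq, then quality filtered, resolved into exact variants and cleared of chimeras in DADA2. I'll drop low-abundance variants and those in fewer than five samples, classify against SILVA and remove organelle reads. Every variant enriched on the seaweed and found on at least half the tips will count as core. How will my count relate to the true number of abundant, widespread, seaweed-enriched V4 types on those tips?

If the count were wrong despite clean blanks, one place to look would be amplification and sequencing, where an abundant template can generate near-identical copies that blanks never reveal. To inflate this core, however, an artefact would have to survive DADA2's error model, chimera removal and the abundance filter, then recur on at least half the tips. Random errors will not do that, and systematic ones should only rarely survive. Several close variants within a genus are more likely to be real. Some may be different 16S copies within one genome, but these are still distinct V4 sequence types, which is the quantity being counted.

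An undercount could instead arise if host organelle reads consumed much of each library, leaving real variants undetected. The loss would have to be severe to affect abundant types. With only 2,000 bacterial reads remaining, a variant at 0.5% would yield roughly ten reads and usually be detected. Depth after organelle removal will show whether any libraries fall short. The five-sample filter cannot remove a core member, since half the tips is far more than five.

The count should therefore closely match the true number of abundant, widespread, seaweed-enriched V4 types on the sampled tips, with small discrepancies among variants near the abundance, enrichment or 50% thresholds. Substantial inflation is not expected. It should be reported as a number of core V4 sequence variants, which need not equal the number of species or strains.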